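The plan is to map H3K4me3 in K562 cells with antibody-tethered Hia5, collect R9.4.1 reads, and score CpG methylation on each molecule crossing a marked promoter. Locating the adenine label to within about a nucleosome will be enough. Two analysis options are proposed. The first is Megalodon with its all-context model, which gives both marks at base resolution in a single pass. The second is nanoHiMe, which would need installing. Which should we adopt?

**Review:** Adopt nanoHiMe. The deciding issue is whether CpG calls remain accurate on molecules carrying the label. Hia5's 6mA changes the pore current, and on amplified DNA labelled in vitro, Megalodon's all-context model goes from excellent per-read CpG calls to calls only modestly above chance. NanoHiMe gives up little accuracy, and the same is true of nanopolish. Since you will be scoring labelled molecules one at a time, this outweighs any convenience.

A bisulfite correlation would not rescue the first option. Megalodon's averaged levels do agree well genome-wide in antibody-labelled human cells, but averages can mask per-read mistakes. NanoHiMe's levels also agree better, including inside targeted domains, although 6mA is only one possible reason for that difference.

The cost is that nanoHiMe reports 6mA in 50-bp windows and cannot assign it to individual adenines. That meets your stated resolution.

Install it and use it for both marks. Treat CpGs with log-likelihood ratios ≥ 1.5 as methylated and those ≤ −1.5 as unmethylated, and exclude the remainder from each molecule's score.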